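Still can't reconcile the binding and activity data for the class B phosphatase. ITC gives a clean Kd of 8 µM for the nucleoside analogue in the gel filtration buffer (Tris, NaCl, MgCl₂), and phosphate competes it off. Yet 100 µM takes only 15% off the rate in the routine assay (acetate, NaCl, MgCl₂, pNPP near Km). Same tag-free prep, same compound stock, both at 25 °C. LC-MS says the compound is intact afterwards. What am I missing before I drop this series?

My bet is pH, since the Tris and acetate buffers are probably two or more units apart. Class B enzymes can be harder to inhibit at their acidic optimum, possibly because protonating the compound or active site weakens binding. Competitive inhibition with an 8 µM Ki predicts about 85% inhibition, so your 15% implies roughly 35-fold weaker affinity.

1. Run a dose-response in the ITC buffer first, with pNPP near its Km remeasured there. Incubate longer if the enzyme is slow. An IC50 near 16 µM reconciles the data.
2. Repeat the ITC in assay buffer at higher concentrations. Weak binding confirms a buffer effect, and MES at the same pH separates pH from acetate itself.
3. If binding stays tight, vary pNPP and inhibitor together, because the compound may bind without blocking turnover despite competing with phosphate.

Keep the series for now, retest the other analogues in both buffers, and judge it at the pH where it must work.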